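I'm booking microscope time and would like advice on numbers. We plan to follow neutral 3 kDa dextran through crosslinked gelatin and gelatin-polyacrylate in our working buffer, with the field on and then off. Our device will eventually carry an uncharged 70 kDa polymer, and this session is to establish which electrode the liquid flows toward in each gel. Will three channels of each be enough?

Your tracer is much smaller than your cargo, and networks can speed or slow molecules unequally according to size. In these recipes, a large dextran can travel at half the small one's pace in gelatin while outpacing it in the blend. Reports are mixed, so that is something to check when you need a rate or a ratio between gels.

But you are asking only for a direction. Holding an uncharged molecule back, or confining it to faster pores, changes how quickly it goes downstream without sending it upstream. The size effect could be present in full and you would still name the same electrode.

Book the six channels with the 3 kDa dextran. Subtract field-off movement from field-on movement, and record the sign for each gel.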